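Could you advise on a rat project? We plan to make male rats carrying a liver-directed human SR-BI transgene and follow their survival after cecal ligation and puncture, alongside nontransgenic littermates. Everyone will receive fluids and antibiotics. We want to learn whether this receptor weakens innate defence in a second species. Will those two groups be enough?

Plan four groups, with steroid and vehicle arms in both genotypes. In one line of male mice, liver-directed SR-BI nearly empties resting adrenal lipid stores and blunts corticosterone in early, antibiotic-treated sepsis, despite barely any adrenal expression. That isn't established in rats, but two groups could leave you mistaking a hormone shortage for weak immunity.

Try glucocorticoid plus mineralocorticoid in a small pilot, checking how nontransgenic rats tolerate it. Steroids can erase a survival gap by harming controls, so score rescue by comparing treated rats with vehicle-treated rats of the same genotype.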